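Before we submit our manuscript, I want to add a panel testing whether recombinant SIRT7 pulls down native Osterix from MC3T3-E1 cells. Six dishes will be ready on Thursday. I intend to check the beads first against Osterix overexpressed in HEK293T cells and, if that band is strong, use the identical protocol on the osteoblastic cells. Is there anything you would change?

Pretreat the MC3T3-E1 cells with nicotinamide while they are still in the dish. SIRT7 beads recover little native Osterix from this line untreated, but do recover it after treatment. Your HEK293T check would give no warning, because Osterix overexpressed there binds strongly as it is.

On Wednesday, give three dishes 10 mM nicotinamide and three vehicle, then harvest 24 hours later. That regimen raises Osterix acylation in primary osteoblasts, so regard it as a first setting to tune. The treatment probably works by stopping cellular sirtuins from removing acyl groups that help binding, though it might instead make more soluble Osterix available. Either way, it belongs before lysis.

On Thursday, save an input from each lysate and rotate 500 µg with 30 µg of immobilized SIRT7 overnight at 4°C, leaving out NAD⁺. Include tag-only beads. On Friday, wash five times, blot, subtract the tag-only signal and express capture relative to each input. Build the panel around the treated cells, with the vehicle lanes beside them.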